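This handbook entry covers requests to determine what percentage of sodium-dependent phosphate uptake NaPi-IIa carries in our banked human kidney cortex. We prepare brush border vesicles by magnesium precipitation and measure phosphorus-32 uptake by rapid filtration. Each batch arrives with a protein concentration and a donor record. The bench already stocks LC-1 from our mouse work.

1. Divide each batch among vehicle, BAY-767 and LC-1. BAY-767 is selective for NaPi-IIa, whereas LC-1 also blocks NaPi-IIb/c and alone overstates the human share by roughly 20–40 percentage points.
2. Subtract KCl uptake from NaCl uptake to remove the sodium-independent background, obtaining V, S and P respectively.
3. Report 100 × (V − S)/V as NaPi-IIa, because only selective inhibition isolates it.
4. Report 100 × (S − P)/V as NaPi-IIb/c and 100 × P/V as non-SLC34, because LC-1 removes the rest of the family and spares other carriers.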